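An immunologist would naturally assume that a cell rich in the protein CD64 is a macrophage. In the mouse tongue during yeast infection, however, a group of dendritic cells is rich in it as well. Rely on that protein, and you assign their contribution to another cell type.

A skin biologist might just as naturally trust a genetic label to trace only upper-layer fibroblasts. Induce it efficiently, and deeper fibroblasts are marked too, perhaps because they express the gene weakly or because cells mix later. You could mistake ordinary residents for migrants.

Each has taken "found in my target" to mean "found nowhere else". Keep that in mind as we move to a medieval town.

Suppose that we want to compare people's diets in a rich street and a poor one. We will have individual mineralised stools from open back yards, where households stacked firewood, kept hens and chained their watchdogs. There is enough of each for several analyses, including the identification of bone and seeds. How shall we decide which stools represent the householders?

Our equivalent of the protein or genetic label would be a human pattern of sterols and bile acids, and our overlooked residents would be the watchdogs. Count their scraps as meals, and the street with more dogs could seem to eat more offal. A little evidence from prehistoric coprolites shows human-type lipids alongside abundant dog DNA, possibly through shared food or faeces eating. For these stools, that gives us grounds for suspicion only.

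So run the lipids, but don't let them decide alone. Shotgun sequence DNA from about 0.25 g inside every candidate, bony or not. Compare authenticated dog and human reads with blanks and yard soil, and set dog-dominated specimens aside as possibly canine. Unlike fresh tissue, mineralised material may offer no second identifier. If usable DNA is absent, write "human-like lipid profile, producer unconfirmed".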